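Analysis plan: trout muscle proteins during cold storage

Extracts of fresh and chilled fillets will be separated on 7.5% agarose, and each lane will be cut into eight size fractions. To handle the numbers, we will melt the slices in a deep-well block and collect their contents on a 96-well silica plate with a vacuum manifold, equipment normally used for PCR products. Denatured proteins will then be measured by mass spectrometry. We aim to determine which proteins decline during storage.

A quick analysis would treat every weak signal as a scarce protein, when that protein may still be in the plate. Protein from melted agarose can bind silica well and elute poorly, possibly because oxidation during heating crosslinks it. Drawing liquid through by vacuum leaves that chemistry unchanged.

Preparation. Each gel volume will receive 10 volumes of 7.5 M NaI and 4 volumes of 3.75 M NaCl, for final concentrations of 5 M and 1 M. Agarose will be 7.5/15, or 0.5%, below the 0.8% at which recovery starts to suffer.

Critical step. Fresh DTT will be added to 1% in every well before the block is heated, and the addition will be recorded. Wells that miss it will be repeated from reserve extract, because reductant supplied only at elution does not restore the yield.

Capture and release. We will set the pH just below 5 to modestly improve binding of proteins under about 25 kDa. Heating will stop once the slices dissolve. Solutions will be loaded in portions, rinsed with absolute ethanol, and eluted with 0.1% SDS in 20 mM Tris, pH 8. Water and 70% ethanol are excluded as rinses because they remove protein. SDS will be removed before mass spectrometry.

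Validation. Support for this procedure is limited and comes from spin columns, so we will first test our plate using known protein loads with and without DTT. Equal proportions of input, desalted flow-through, rinse and eluate will be quantified by SDS-PAGE against serial dilutions of input. Recovery will be eluted protein divided by input protein. Loss to the flow-through will prompt more salt or a lower pH. Protein unaccounted for will prompt a check of the DTT and another SDS elution.

Interpretation. Storage groups will be randomized across wells. Each protein will be compared with itself between groups, since recovery from mixtures slightly favors small and acidic proteins.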